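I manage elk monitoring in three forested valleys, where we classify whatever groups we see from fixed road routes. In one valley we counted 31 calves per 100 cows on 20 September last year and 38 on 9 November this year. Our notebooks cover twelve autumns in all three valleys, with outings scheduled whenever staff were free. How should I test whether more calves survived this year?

Begin by measuring what 50 days does to your counts. A direct test of 31 against 38 assumes that calves were equally well represented on both outings. In caribou, observed ratios can increase during autumn even as calves die, possibly because mothers are late to join obvious groups. Whether your elk do likewise is unknown, so use your notebooks rather than borrowing a caribou correction.

Your irregular scheduling helps, provided dates have not moved steadily with year. Model the ratio against day of year plus year, with a random intercept for each herd, and fit growing and shrinking periods separately. Three herds will estimate the variation among herds only roughly.

Call the daily slope b. If both dates fall within your records, the comparable difference is 7 − 50b. Work it out at the estimate and at both confidence limits, keeping b even if it is nonsignificant. Then widen the range for sampling error in both counts.

A slope of just 0.14 would erase the gain. If zero remains plausible, you have not shown better survival. Otherwise, check spring pregnancy rates before crediting survival. Next year, drive the routes on matching dates.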